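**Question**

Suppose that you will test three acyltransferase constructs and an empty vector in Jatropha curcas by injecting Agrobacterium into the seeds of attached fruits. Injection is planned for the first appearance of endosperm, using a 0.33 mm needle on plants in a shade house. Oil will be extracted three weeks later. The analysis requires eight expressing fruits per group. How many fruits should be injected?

**Model answer**

The count depends on how many very young structures survive an invasive treatment until a much later measurement. Tolerance of injury can change sharply during development, possibly because dividing tissue copes badly with it. If survival is close to zero at the chosen stage, no practical number of spares will compensate.

Here the injury is the injection, and the tissue is newly formed endosperm. Injecting only 32 fruits, or adding a few extra, could leave all four groups empty. For jatropha this is a suspicion, drawn from its relative castor.

Castor seeds injected 20–30 days after pollination nearly all abort within 20 days. They are best injected at about 40 days, when oil synthesis peaks, and 50–60% are still lost, even with a dilute suspension and a second hole to relieve pressure.

Those ages cannot simply be transferred. I would dissect spare jatropha fruits to find when oil is accumulating rapidly, then pilot injections before, at and after that stage. Each batch must be followed for all three weeks, because early counts understate losses. I would choose the earliest age giving enough expressing survivors, and divide eight by the product of the survival and expression fractions. If these were 0.4 and 0.8, I would inject 25 fruits per group, or 100 altogether.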